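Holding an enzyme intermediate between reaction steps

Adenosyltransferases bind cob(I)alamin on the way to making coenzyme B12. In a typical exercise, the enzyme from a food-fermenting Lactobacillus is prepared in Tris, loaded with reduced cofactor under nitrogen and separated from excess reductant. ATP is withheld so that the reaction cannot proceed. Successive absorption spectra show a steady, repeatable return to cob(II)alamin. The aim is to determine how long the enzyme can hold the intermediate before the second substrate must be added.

A decay recorded in one solution is a property of the enzyme and that solution together. Attributing it to the enzyme, or to residual oxygen, requires at least a second buffer. Tris deserves particular attention because the B12 photoreceptor CarH retains Co(I) for less time in Tris than in phosphate. Little is known about how widely this applies, or why it happens, and each new enzyme needs its own comparison.

Begin by replacing the purification buffer with 50 mM sodium phosphate and 100 mM NaCl, pH 7.5. This recipe has not been optimised. The replacement must be thorough, since 50 mM Tris diluted tenfold is still 5 mM. Adenosyltransferases need a divalent metal, usually magnesium, so check for precipitation and screen alternative buffers if it occurs.

Prepare a companion sample in Tris with equal pH, ionic strength, metal content and temperature. Reduce, degas and illuminate the two identically. Record the disappearance of Co(I) at about 388 nm and the appearance of Co(II) at about 475 nm. Fit exponential traces with A(t) = A∞ + ΔA·exp(−kt), where A∞ is the final absorbance and ΔA the amplitude, and calculate each half-life as ln(2)/k.

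If the half-lives differ, restore Tris to the phosphate sample in graded amounts. Faster decay at higher concentration implicates the added component.

Verify the product by freezing portions at successive times for EPR. Co(I) gives no signal, so the Co(II) spectrum should strengthen as the 388 nm band weakens. Co(II) that persists is evidence against a major leak, although trace oxygen may still contribute. Superoxo signals or Co(III) absorbance at 352–359 nm call for better exclusion of air, which no choice of buffer can replace.

Adopt the buffer giving the slowest loss, and record its composition, concentration, pH and temperature with the result. The enzyme may be capable of holding Co(I) longer still.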